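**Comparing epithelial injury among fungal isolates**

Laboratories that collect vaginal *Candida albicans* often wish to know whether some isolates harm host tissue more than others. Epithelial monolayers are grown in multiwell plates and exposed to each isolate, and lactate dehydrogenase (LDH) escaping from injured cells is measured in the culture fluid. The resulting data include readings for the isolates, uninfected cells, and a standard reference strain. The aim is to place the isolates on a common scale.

An LDH reading reflects an isolate's capacity for damage only if the medium allows it to form hyphae. DMEM is a natural choice for epithelial cells, but without serum it leaves most vaginal isolates as yeasts or short germ tubes. The highly filamentous reference strain still causes injury, concealing the problem.

Infections should therefore be performed in serum-free, phenol red-free RPMI-1640. Confluent monolayers are serum-starved overnight in RPMI, and both the replacement medium and the inoculum are prepared with the infection medium. One yeast per 100 epithelial cells, incubated for 24 hours at 37°C in 5% CO₂, is sufficient to distinguish isolates, although it is not known to be optimal. Plates are gently centrifuged and the supernatants assayed. With controls from the same plate, percent damage equals 100 × (isolate − uninfected)/(reference − uninfected).

A preliminary run should establish that uninfected cells remain healthy and that clinical isolates produce hyphae and reproducible signals. Experience is confined to vaginal isolates on A431 cells, so other sources or epithelia require their own comparison of media.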